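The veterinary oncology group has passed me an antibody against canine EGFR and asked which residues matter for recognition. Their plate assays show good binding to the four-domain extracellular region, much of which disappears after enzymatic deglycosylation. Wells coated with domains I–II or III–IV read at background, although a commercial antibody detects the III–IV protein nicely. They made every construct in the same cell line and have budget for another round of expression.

I will spend that budget first on domains I, II, III and IV separately. Pursuing only reactive halves would leave me nowhere, and a silent half can contain a domain that binds strongly alone. A shared cell line does not prevent this, and the commercial antibody proves only that its own epitope is available. Nobody knows how often it happens, but titrating all the constructs together will answer it for us.

Suppose one domain lights up. I will then make a separate knockout of each N-glycosylation site it contains, without favouring oligomannose sites over complex ones. My score will be the mutant's area under the titration curve divided by the unmutated domain's area, with clear decreases marking candidates.

Those candidates might matter only on the fragment. I therefore need them mutated individually and jointly in the full extracellular region, alongside a version missing that domain. Lost binding would support the assignment. Unchanged binding would suggest an incidental contact or compensation elsewhere, and I would tell the group that the site remains unconfirmed.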